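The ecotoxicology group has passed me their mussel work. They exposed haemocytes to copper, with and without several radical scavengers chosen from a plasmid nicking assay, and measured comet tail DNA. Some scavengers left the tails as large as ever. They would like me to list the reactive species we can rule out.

Scavengers that preserve purified DNA can break it inside cells. In lymphocytes, carboxy-PTIO alone can cause comet damage near 60%, unaltered by subsequent plasma exposure, though in some other cells and tests it seems innocuous or helpful. Given that disagreement, I cannot predict how haemocytes respond. I need copper-free haemocytes in each scavenger, each solvent and plain buffer, with matching doses, embedding, timing and temperature. Wherever that control is absent or elevated, large tails could be the reagent's doing, and I will leave that species listed as unresolved.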